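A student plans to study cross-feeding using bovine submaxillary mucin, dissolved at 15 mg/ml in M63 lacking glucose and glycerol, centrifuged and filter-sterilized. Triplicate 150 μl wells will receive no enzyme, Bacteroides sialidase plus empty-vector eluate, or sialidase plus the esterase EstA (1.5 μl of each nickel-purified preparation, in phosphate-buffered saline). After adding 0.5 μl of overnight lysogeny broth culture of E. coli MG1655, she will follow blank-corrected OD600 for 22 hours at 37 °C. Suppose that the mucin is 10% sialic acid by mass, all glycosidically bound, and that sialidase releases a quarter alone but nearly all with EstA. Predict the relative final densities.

Let's start with the carbon budget. At 15 mg/ml and 10% by mass, we have 1.5 mg/ml of sialic acid, or about 5 mM. Sialidase alone frees roughly 1.2 mM, and adding EstA frees nearly four times that. MG1655 has no sialidase of its own, but it grows on free sialic acid, and its NanS esterase lets it use the 9-O-acetylated form too. M63 supplies nitrogen and salts, so carbon should set the yield.

Could something else be feeding the cells? The broth is diluted 300-fold and is already largely spent. Even fresh, it would support only about 0.01 to 0.02 OD units at that dilution. Each enzyme preparation is diluted 100-fold, comes in saline with no stated glycerol, and contributes little protein. The mucin is the largest potential source, but MG1655 cannot appreciably degrade its backbone or glycans, which leaves mainly small contaminants. These would have to rival the roughly 0.4 mg/ml freed by sialidase alone to blur the comparison badly. That is unlikely, and the no-enzyme wells measure their contribution anyway.

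We should also count the acetate that EstA releases, since E. coli can eat it. One or two acetyl groups per sialic acid add two to four carbons to an eleven-carbon sugar, and acetate gives a poorer yield. That could modestly raise the top density, but it cannot change the order.

So we expect sialidase plus EstA to give the highest density, sialidase alone an intermediate one, and no enzyme little growth. After subtracting the no-enzyme value, the two enzyme conditions should differ by roughly fourfold, provided both have plateaued, which is likely by 22 hours. As rough plate-reader estimates, we might see gains of 0.1 and 0.4 above background. The raw ratio will be somewhat smaller because both readings include that background.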